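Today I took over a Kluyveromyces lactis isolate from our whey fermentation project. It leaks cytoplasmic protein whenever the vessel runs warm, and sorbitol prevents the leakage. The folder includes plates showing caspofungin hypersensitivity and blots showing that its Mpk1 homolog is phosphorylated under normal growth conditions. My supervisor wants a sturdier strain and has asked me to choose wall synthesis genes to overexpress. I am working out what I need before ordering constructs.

More wall synthesis may miss the fault entirely. In Saccharomyces, cells that retain glycerol can show this whole pattern while apparently strengthening their walls against the extra pressure. That explanation rests on one strain background, with turgor inferred, so I must check whether it applies to my dairy yeast.

First I will compare intracellular glycerol per unit of culture density in the unstressed isolate and its parent. Alongside that, I will wash growing cells into water at about 0.7 A600 and track the fraction of turbidity remaining with and without Zymolyase 20T. I will start at 150 µg/ml and adjust the dose using the parent.

The causal experiment is to block glycerol production. Baker's yeast needs both GPD1 and GPD2 removed, so I will delete whatever counterparts this genome has and verify that glycerol falls. Then I will recheck leakage, caspofungin response and kinase phosphorylation.

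If the isolate is glycerol-rich, digests slowly and is rescued, I should work on glycerol handling. Normal glycerol, quick digestion and no rescue would justify the wall constructs. Digestion alone cannot decide, since faulty walls can remodel.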